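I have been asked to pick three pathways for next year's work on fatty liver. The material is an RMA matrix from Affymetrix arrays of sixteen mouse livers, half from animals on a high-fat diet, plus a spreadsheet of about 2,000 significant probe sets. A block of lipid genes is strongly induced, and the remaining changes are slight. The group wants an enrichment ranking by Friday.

Enrichment will inherit whatever is wrong with that spreadsheet. Intensity-dependent distortion can survive RMA, particularly with lopsided induction, and could explain most of the slight changes. A bend at high intensity might hand me ribosomal pathways simply because their transcripts are abundant. Filtering by fold change would still leave the FDR optimistic.

So I will first plot M, the log2 diet difference, against A, average log2 expression, and see whether the hits ride a curve.

If they do, I need one stable gene set for all sixteen arrays. From the N noncontrol probe sets, I will drop the (N − 5000)/4 whose within-array ranks vary most, four times over, ranking afresh each round. Each probe set's reference r will be the mean of its middle eight log2 values. Using just the 5,000 survivors, I will fit each array's x − r against (x + r)/2 by lowess, span 0.25, and subtract the interpolated curve from the whole array.

Once the plots are level and replicates tighter, I will rebuild the list and favor pathways that remain enriched.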